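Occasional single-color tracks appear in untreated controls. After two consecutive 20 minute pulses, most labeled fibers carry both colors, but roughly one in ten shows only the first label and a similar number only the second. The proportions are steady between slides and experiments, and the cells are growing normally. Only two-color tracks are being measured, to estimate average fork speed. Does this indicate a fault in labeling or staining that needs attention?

No. About one in ten of each is an ordinary result for consecutive 20 minute pulses, and steady proportions in healthy cells give no reason to change the protocol. Forks start and finish throughout the labeling period, so some single-color tracks are expected:

1. Tracks with only the first label mostly come from forks that terminated before the second pulse, with a smaller contribution from spontaneous stalling.
2. Tracks with only the second label mostly come from origins that fired after the label change.
3. A few of either kind arise when a fiber breaks during spreading and separates the two colors.

Similar numbers in the two classes also fit an unperturbed population, in which initiation and termination roughly balance. A labeling or staining fault would more likely produce one faint or patchy color, a large excess of one class, or proportions that vary between slides.

Measuring only two-color tracks is the right approach for fork speed, because those forks were active across the label change. Choose isolated fibers with one clear junction, and exclude those that cross others or run off the image. Also leave out three-segment patterns: a first-label center with second-label flanks is an origin that fired during the first pulse, and the reverse is two forks merging.

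Divide track length by labeling time, using 20 minutes for one segment or 40 for both. The second segment is often preferred, since its starting time is defined by the color junction. The customary conversion is 2.59 kb/µm for spreads or 2 kb/µm for combed DNA, and mammalian cells commonly give about 1 to 2 kb per minute. Around 100 to 200 tracks per sample in each of three experiments is sufficient.

Keep the present proportions as a baseline, since a later rise in first-label-only tracks after a treatment would suggest fork stalling that the speed measurement alone could miss.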